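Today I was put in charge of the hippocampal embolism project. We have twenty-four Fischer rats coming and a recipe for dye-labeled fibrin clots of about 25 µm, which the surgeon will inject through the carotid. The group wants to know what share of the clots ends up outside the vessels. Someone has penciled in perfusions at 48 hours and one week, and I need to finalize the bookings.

Fibrin clots of this size can disappear from a rat brain within a day, leaving nothing detectable inside or outside the vessels. Those penciled dates would suit mice, or plastic beads in rats, but I could spend all twenty-four animals on blank sections.

I will therefore book a pilot first, with perfusions straight after injection and at 1, 3, 6 and 24 hours. Little rat evidence exists, and our recipe may behave differently. The first brains will tell me whether the dye survives processing.

I also need to recognize a missed injection, so I will add a modest, counted dose of polystyrene beads in another color and drop animals with hardly any. Counting both in the same sections, I can estimate the fraction remaining as clots per bead at each time divided by clots per bead at time zero, remembering that fragments may inflate it.

The main perfusions will go wherever enough clots survive to score. If the group wants a one-week extravasation figure, it will have to describe beads.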